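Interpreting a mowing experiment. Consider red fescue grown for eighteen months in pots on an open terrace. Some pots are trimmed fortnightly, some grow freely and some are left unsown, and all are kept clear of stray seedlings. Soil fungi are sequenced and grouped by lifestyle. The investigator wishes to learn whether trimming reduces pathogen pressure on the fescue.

A pathogen total can be driven by one fungus attacking an unnoticed plant, such as moss. Removing seedlings leaves moss in place, and absence from unsown pots may reflect only their different microclimate. Before proposing a mechanism, identify the taxa whose mean shares differ most between treatments, look up their hosts, and repeat the analysis without them, reporting both results. An effect that disappears belongs to those taxa, and bears on fescue only if they plausibly infect it. Evidence for the moss explanation remains limited, so examine both plants' tissues.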